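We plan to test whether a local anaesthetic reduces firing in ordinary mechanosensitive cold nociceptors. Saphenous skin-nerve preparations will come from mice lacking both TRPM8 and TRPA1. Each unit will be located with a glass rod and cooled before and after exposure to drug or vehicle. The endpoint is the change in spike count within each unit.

Locate units mechanically and compare each with itself, using identical baselines and cooling ramps. An added ice search matters when estimating total residual sensitivity in TRPM8 single knockouts, where a rod can miss strong, quickly adapting cold fibers. These mice lack TRPA1 as well, and their ice-located fields show no such pattern. The endpoint also concerns only ordinary nociceptors already being recorded.

Include units giving more than three spikes on the first ramp, and compare their changes between drug and vehicle. Proceed with the rod search alone.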